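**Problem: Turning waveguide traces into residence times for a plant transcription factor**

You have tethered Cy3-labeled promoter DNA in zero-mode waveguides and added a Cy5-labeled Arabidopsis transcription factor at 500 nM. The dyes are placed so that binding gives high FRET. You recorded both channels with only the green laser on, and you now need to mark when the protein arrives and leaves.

**What can go wrong:** Protein stuck to the well adds a drifting acceptor signal, even with green excitation alone. A cutoff on A/(A + D) then invents visits and joins separate ones. Real binding also dims the donor, so require that drop.

**Remedy:**

1. Correct the donor (D) and acceptor (A) for background and bleed-through.
2. Discard frames where the donor blinks or bleaches to background.
3. Take D0 as the median of that trace's upper donor plateau.
4. Compute **M = A × (D − D0)²** for each frame. Stuck protein leaves D near D0, so M stays near zero.
5. Give each trace its own threshold, starting at one eighth to one quarter of its bound M level and above baseline noise. Higher frames are bound.

**Confirm the fix:** Arrivals and departures should show opposing steps in the two channels. A nonbinding promoter mutant with 500 nM labeled protein should give essentially no events. Run this control, because the score has no measured error rates. It can also miss low-FRET binding.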